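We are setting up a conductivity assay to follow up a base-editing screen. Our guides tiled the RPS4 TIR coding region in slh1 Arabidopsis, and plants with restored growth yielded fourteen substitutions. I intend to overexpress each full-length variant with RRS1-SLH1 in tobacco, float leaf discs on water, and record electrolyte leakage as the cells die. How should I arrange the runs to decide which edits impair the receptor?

Give every edit a second construct, consisting of RPS4 residues 1–250 with C-terminal GFP. This TIR fragment normally kills cells by itself. An overexpressed full-length pair can cause death even when its TIR domain is defective, and measuring that death more precisely may still leave the defect hidden.

Express each fragment without partner or effector, with the wild-type fragment and GFP alone on the same leaf. Cut discs before collapse, follow their leakage, and leave some patches intact to inspect at about three days. Keep your RRS1-SLH1 series, and add a separate full-length series with RRS1 plus AvrRps4. Compare each mutant with wild type in the matching format, and collect early tissue for immunoblots.

Count an edit as damaging when it reproducibly lowers leakage in either format despite normal protein levels. If only the fragment fails, report a TIR signaling defect that the full-length assay missed. How often plants tolerate such defects is poorly known, so include a neutral variant if available. Check conflicting results and apparently harmless edits genetically.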